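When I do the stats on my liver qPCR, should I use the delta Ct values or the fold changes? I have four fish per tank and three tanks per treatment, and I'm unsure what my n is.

Do the statistics on the delta Ct values, and use fold changes for presentation. Delta Ct is already on a log scale, so it is usually closer to normal, with more even variances.

Your n is three per treatment, assuming the treatment went into the water or feed. Fish sharing a tank are subsamples, and counting all twelve as independent would overstate your evidence.

- Average the technical replicates and calculate delta Ct for each fish, checking that your reference genes don't shift with treatment.
- Average the four fish to get one value per tank.
- Compare tank means with a t-test for two groups, or ANOVA followed by Dunnett's test for several treatments against a control.
- Convert each difference from control, and its confidence limits, to fold change using 2^(-delta delta Ct).

A mixed model with treatment fixed and tank random is useful if you have lost fish or want to include sex or weight, but gives essentially the same answer with balanced data. Fish count as the unit only if they were individually assigned and dosed, ideally with treatments mixed within tanks.

Plot individual fish faintly behind the tank means, and report confidence intervals, since three tanks can miss modest effects. Next time, extra tanks will buy more power than extra fish per tank.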